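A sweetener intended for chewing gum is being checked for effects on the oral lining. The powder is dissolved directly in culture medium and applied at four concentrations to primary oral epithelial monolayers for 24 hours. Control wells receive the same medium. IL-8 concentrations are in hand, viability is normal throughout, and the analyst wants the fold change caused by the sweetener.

Write treated IL-8 as T = M × V × P, where M is the medium baseline, V the vehicle factor and P the product factor. Thus T/M = V × P.

With 5–20% artificial saliva, even without protein, V can grow with dose to roughly 15 in viable monolayers. Because V depends on recipe, cytokine and model, with no consistent IL-8 rise in three-dimensional tissue, measured blanks must guide saliva-based designs.

Here the solvent is the control medium itself, so V = 1 and P = T/M. Divide treated by control as usual.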